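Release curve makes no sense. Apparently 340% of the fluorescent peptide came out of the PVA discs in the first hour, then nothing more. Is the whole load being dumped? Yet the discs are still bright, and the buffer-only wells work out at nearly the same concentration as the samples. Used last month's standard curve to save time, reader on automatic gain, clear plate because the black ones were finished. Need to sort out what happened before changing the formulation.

This looks like a measurement artifact, with no evidence yet of dumping. Buffer alone gives nearly the same concentration, so my 340% is mostly background. Automatic gain probably amplified a weak signal, making last month's curve invalid, and the clear plate added scatter and crosstalk. Constant background would also explain the plateau. The bright discs suggest that peptide remains, though they don't tell me how much.

I'll check the raw counts and recorded gains first, but subtracting blanks won't rescue a calibration made at different settings. The quickest test is to reread any saved supernatants in a borrowed black plate alongside fresh buffer and new standards in that buffer, covering about 1 to 120% of the concentration expected for complete release. I'll fix the gain with the top standard near 80% of full scale, and keep volumes and settings identical throughout. Failing a black plate, I can use a cuvette fluorometer, or top reading with empty wells between samples.

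If the old blanks read well above fresh buffer, I have contamination or carryover and need clean buffer and fresh tips. If the low standards are distinct but samples still match the blanks, release is below detection. A smaller release volume would help, although little release is just what I'd expect if the peptide is covalently bound. If even the standards barely register, I need to check wavelengths and pH, especially with fluorescein, which dims in acid.

For the repeat, I'll run three loaded discs, peptide-free discs, and a known peptide solution to reveal adsorption or bleaching, all in low-binding tubes in the dark. Sampling at 15 and 30 minutes, then 1, 2, 4, 24 and 48 hours should catch any burst. I'll correct for the volume removed, recheck dilution factors and loading per disc, and measure what remains if the discs can be dissolved or extracted. The formulation stays as it is until those numbers make sense.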